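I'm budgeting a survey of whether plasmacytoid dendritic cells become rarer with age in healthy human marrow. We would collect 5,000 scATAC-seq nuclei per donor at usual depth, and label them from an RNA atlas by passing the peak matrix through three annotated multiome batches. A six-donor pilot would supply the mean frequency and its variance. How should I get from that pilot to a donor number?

Your calculation will treat assigned identities as true, although each rests on scattered detections among mostly missing features. Sorting on such fragmentary evidence lets classes leak into one another, and replication doesn't remove that bias.

Here, even a little leakage from abundant lineages could make up much of your rare population, while real members are lost. If error rates are similar across ages, the age difference will tend to shrink. You could recruit more donors than necessary, or wrongly conclude that nothing changes.

Settle the input before sizing the survey. For marrow, gene activity scores tend to give lower transfer error than peaks, probably because denser counts matter more than distal enhancer detail. That isn't guaranteed for any one rare type.

Keep the multiome bridge, and count fragments over gene bodies plus 2 kb upstream, handling bridge and query identically. After reconciling the label sets, predict two batches from ATAC alone with the third as bridge, in all three arrangements. Compare gene activity with peaks on mean per-type error, and inspect false and missed calls for your population. Label the pilot with gene activity unless peaks prove better, then calculate power from those donor-level frequencies and the smallest decline that matters to you.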